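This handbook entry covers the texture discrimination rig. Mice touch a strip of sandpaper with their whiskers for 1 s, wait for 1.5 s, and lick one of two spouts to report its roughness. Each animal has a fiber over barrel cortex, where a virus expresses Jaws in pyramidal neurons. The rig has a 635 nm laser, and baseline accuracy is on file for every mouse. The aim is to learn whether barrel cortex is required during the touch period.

The usual approach is to drive the opsin strongly throughout the period of interest and expect suppression to end with the light. Its flaw appears when ChrimsonR excites GABAergic neurons, because fast trains can leave the circuit inhibited into the next period. These mice, however, express Jaws, a chloride pump that inhibits pyramidal cells directly. No interneurons are being driven, so there is no need to search for a minimum pulse rate. Follow the standard procedure.

1. Illuminate continuously during touch, because the pump works only while lit and sparse pulses would let firing resume.

2. Set power from awake recordings, using just enough for strong suppression, since excess light heats tissue.

3. Ramp the light down as touch ends, because abrupt release can cause rebound. Check the offset in the same recordings, and count the ramp as illuminated time.

4. Randomly mix lit and unlit trials so that changes in motivation affect both equally.

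5. Compare the accuracy change with that in opsin-free mice, because red light can itself be seen.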